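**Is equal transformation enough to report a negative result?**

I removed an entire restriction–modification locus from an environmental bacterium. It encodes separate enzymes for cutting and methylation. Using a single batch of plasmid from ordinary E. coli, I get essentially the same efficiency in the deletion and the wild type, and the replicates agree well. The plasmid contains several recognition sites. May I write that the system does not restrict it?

Equal counts can arise in two ways. The system may do little, or deleting it may remove one obstacle while raising another. The latter can happen when the methyltransferase keeps a methylation-dependent nuclease repressed. Once released, that enzyme attacks marks on your E. coli plasmid while sparing the mutant's unmarked chromosome. Its prevalence is unknown, and further replicates cannot separate these explanations.

What you chiefly need is an endonuclease-only mutant that still methylates. With unprotected plasmid, its transformants per microgram divided by the wild type's give fold restriction. Claim little restriction only if the interval, calculated on the log scale, sits tightly around one.

Then try plasmid from E. coli, the wild type and the full deletion in all three recipients. If the full deletion much prefers its own plasmid to the wild type's, suspect the second nuclease. Passage back through E. coli should erase that advantage. Also express the methyltransferase alone while preparing competent deletion cells, with empty vector in parallel. Only the methylated preparations should benefit.

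Until then, write that net transformation was unchanged and the system's role is unresolved.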